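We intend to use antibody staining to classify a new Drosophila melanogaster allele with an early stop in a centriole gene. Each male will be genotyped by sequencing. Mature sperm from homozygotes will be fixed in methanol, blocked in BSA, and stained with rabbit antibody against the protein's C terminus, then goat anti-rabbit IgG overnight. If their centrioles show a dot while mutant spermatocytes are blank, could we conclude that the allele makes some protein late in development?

A stray heterozygote would normally be the first suspect, but sequencing every male excludes that. The real gap is that a negative in one kind of cell is being used to certify a positive in another. Specificity depends on the specimen as well as the reagents, because different cells offer different things to stick to.

As it happens, your proposed pattern is just what a true null would be expected to give. Most goat and donkey IgG secondaries label the centriolar region of mature sperm with no primary present, while earlier centrioles can remain dark. The mechanism hasn't been identified. You could call the allele leaky and go hunting for stop-codon readthrough that never occurs.

To make the dot interpretable, remove as much whole mammalian IgG as you can. Detect with an alpaca VHH or chicken IgY secondary, which appear free of this binding on the little evidence available. Check it alone on mature mutant sperm under the same staining and imaging conditions. Then test the primary's contribution using matched nonimmune rabbit IgG and, if obtainable, sperm with the gene deleted. Consider residual protein only if your allele still gives a dot and those controls give none.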